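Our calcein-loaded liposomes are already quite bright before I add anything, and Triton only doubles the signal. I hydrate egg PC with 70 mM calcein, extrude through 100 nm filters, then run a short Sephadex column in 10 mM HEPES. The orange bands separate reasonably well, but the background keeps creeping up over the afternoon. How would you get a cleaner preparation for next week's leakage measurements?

The likeliest cause is osmotic stress. Neutralized 70 mM calcein is roughly 300 mOsm, so 10 mM HEPES alone makes the vesicles swell and leak. Add about 150 mM NaCl and 1 mM EDTA to both column and assay buffers at pH 7.4, ideally matching the calcein stock by osmometer.

Free dye carryover may also contribute. Use a 20 to 30 cm G-50 column, load under 5% of its volume and keep only the early liposome fractions. High but steady background calls for a second pass, while continued creep in matched buffer suggests oxidized egg PC, so try fresh lipid or POPC.

Store them dark at 4 °C and aim for at least a fivefold Triton increase. Assay at around 25 µM lipid, since concentrated samples absorb enough light to flatten that jump.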